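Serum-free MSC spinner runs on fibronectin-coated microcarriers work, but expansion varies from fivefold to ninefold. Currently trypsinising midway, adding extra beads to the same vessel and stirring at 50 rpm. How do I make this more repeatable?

I'd drop the midway trypsinisation and let the cells migrate onto fresh beads. Digestion and reattachment are hard to reproduce, especially without serum to stop the trypsin, which can also strip the fibronectin.

1. Standardise the inoculum, using the same passage, harvested at 70 to 80 percent confluence and seeded at about 5,000 cells per cm².
2. Attach in half volume, stirring for two minutes every 30 minutes for four hours. Aim for over 80 percent of beads occupied the next day.
3. Add beads at about 60 to 70 percent coverage, rather than on a fixed day. Double the area with coated, medium-equilibrated beads and repeat the intermittent stirring for four to six hours.
4. Use the lowest speed that keeps everything suspended, raising it slightly as aggregates form. Whether 50 rpm is right depends on your vessel.
5. Change half the medium every two days, or daily if glucose falls below about 2 mM.

Run this beside your current method using one cell bank, sampling while stirring. Differences on day one point to seeding or coating, while later divergence points to transfer or feeding. If the spread follows the donor, much of it is biological.

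If the new beads stay bare, use TrypLE for a fixed time, wash it out and reseed a counted number onto freshly coated beads. Even TrypLE may strip the old ones, and serum-free medium may not replace the fibronectin, so check attachment on a sample before counting them as growth area.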